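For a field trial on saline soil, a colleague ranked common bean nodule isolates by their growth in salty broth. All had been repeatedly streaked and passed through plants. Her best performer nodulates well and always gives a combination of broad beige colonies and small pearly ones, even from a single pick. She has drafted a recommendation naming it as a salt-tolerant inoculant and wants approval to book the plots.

A well-isolated colony can contain two organisms so closely associated that neither streaking nor nodule passage parts them. Her winner could thus owe its salt tolerance to one bacterium and its nodulation to another. The recommendation should wait until she has tested this suspected mixture.

The decisive step is to disperse a single colony in buffer containing sodium deoxycholate, using five minutes of maximum-speed vortexing. Experience with this treatment is limited, so she should find a concentration that both types tolerate by running a dilute series with a no-detergent control. She should then dilution-plate, give slow growers at least a week, and pick several beige and several pearly colonies. Each resulting line should retain one morphology and give the same BOX-PCR profile in independent cultures.

If the lines breed true and differ genetically, the original ranking describes a mixture. She should identify each line, repeat the salt assay on it, and inoculate beans with it alone, leaving some plants uninoculated. She can keep any non-nodulating companion, but a strain recommended as a salt-tolerant nodulator must show both properties itself.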